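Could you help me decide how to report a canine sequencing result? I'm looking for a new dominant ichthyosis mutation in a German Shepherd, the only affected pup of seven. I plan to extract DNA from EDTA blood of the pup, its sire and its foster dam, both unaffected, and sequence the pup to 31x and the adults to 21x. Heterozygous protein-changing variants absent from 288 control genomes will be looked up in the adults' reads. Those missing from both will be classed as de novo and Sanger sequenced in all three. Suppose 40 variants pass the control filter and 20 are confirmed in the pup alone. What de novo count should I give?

You shouldn't give a de novo count from these samples. Report 20 confirmed private heterozygous variants that are absent from the sire and of undetermined origin.

A foster dam is not the pup's biological mother, so her genotype cannot exclude maternal inheritance. Any rare variant from the real dam will pass your test, and Sanger sequencing will simply confirm that the pup has it and the two adults don't. The numbers fit this explanation. About half of the 40 rare variants should come from each parent, leaving about 20 once the sire's are removed. True protein-changing de novo mutations number roughly zero to two per pup, so nearly all of your 20 are probably maternal.

Get DNA from the biological dam, verify both parents with markers, and genotype her at those 20 sites. Only variants absent from both true parents should be called de novo. If she is unavailable, test the six unaffected littermates. Any variant they share is almost certainly inherited, while those unique to the affected pup remain candidates.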